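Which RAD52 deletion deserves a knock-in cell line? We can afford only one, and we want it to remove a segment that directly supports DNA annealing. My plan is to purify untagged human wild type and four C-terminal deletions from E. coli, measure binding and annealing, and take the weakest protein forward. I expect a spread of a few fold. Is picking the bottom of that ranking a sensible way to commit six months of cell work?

Purified RAD52 can be a mixture of open and closed rings, and the two look alike by SDS-PAGE, intact mass and circular dichroism. For one lab's protein, closure goes with poorer annealing and roughly tenfold weaker binding to single-stranded DNA, and removing residues 239–290 or 401–418 raises the closed share. Your weakest construct could simply be the one with the most closed rings.

The picture isn't the same in every lab. Some preparations show only closed rings, and RPA stimulation varies too. Other deletions also need their own check, so do this before ranking anything.

1. Load each of the five proteins onto a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, and elute with 0.2–0.6 M NaCl.
2. Obtain electron microscopy class averages for every peak and note each form's share. Position alone is unreliable because deletions can shift elution.
3. Split any mixtures by holding at the open peak, which comes first, for five column volumes (0.278 M NaCl for untagged wild type). Restart the gradient, then gel-filter the pools apart.
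4. Convert to nominal ring concentrations, allowing ten subunits per open ring and eleven per closed ring.
5. Measure binding for each pool. For annealing, use 0.33 nM 68-nucleotide strands in magnesium buffer, with and without 0.33 nM RPA. Titrate up from less than one ring per strand, since too much RAD52 inhibits.
6. See whether the forms differ in your hands, then score each mutant against wild type in the same form, ideally open.

A mutant sharing no form with wild type has a defect you cannot pin on the missing residues alone. Bear in mind also that the activity differences between forms apply in vitro, so they don't establish what a shifted mixture would do in cells.

Spend your knock-in on the deletion with the clearest defect after the forms are matched.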